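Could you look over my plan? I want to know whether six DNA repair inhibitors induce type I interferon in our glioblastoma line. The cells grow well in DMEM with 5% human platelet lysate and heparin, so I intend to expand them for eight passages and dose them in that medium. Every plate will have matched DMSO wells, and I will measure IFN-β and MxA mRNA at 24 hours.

Change the medium first. Platelet lysate can itself activate IRF3, IFN-β and MxA, so your DMSO wells may already be stimulated, hiding induction. Signalling can persist at 2.5% lysate.

Move cells into 10% fetal bovine serum (FBS) without heparin for two or three passages, keeping a parallel lysate culture. Compare unstimulated phospho-STAT1, IFN-β and MxA across both media and FBS plus heparin, using FBS as the reference. The evidence is narrow and recovery time is unknown, so dose in FBS only once its baseline is low and stable and added interferon raises MxA.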